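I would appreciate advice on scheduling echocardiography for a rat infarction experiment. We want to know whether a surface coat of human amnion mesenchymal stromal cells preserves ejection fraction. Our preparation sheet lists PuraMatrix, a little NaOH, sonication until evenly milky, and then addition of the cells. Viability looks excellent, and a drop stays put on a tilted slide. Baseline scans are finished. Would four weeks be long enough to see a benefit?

The milky appearance after NaOH and sonication suggests that you are applying broken aggregates, which mostly leave a beating heart within an hour. A negative scan at four weeks could therefore just mean failed delivery. Neutralization clumps the peptide and increases cell death. Sonication rescues viability without restoring a lasting coat, and neither of your checks detects that.

Remove the base from your recipe. For each rat, take 26 µL of sonicated, unneutralized 2.5% stock and add 14 µL of 30% sucrose. With the heart exposed, mix in a million cells in 40 µL of Hanks' balanced salt solution and apply dropwise. This gives about 0.8% peptide, within the useful 0.8–1.0% range. Amnion cells tolerate its pH of 4–5 for an hour, and body fluids presumably neutralize it afterward.

Recheck viability against saline at 10 and 60 minutes, and verify that labeled cells remain an hour after closing the chest. Four weeks is then a reasonable endpoint, with a peptide-only group to separate the cells' contribution from the carrier's.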